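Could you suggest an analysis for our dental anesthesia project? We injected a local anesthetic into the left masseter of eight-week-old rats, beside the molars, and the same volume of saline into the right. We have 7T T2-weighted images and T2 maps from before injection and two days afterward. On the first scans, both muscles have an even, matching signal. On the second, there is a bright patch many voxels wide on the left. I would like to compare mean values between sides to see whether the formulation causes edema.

Your comparison of means is appropriate. Brightness misleads in rat jaw imaging when the target is already bright in health, as molar pulp horns are. A bright horn beneath a cavity may have looked that way all along. Your target is muscle that was even and symmetric before injection, so the patch is an acquired change, and you can analyze it in the ordinary way.

1. Align each follow-up scan with its baseline, confirm that the acquisition settings match, and exclude slices spoiled by motion.

2. Code the images so that the reader does not know which side received the anesthetic.

3. Place regions of equal size at both injection sites, using anatomical landmarks. Cover the same number of slices on each side, and stay clear of bone, fat and large vessels. Copy the regions to the baseline images.

4. Record mean T2 in each region. The maps are preferable to raw intensities for comparing sessions because they do not depend on receiver gain.

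5. For each rat, calculate (left after − left before) − (right after − right before). The saline side accounts for the needle injury and the injected volume.

6. Report the average of these differences with a confidence interval, counting each rat once. A one-sample t test against zero is suitable if the differences are roughly normal.

7. If you also want to know whether the fluid is accompanied by inflammatory cells or fiber damage, examine stained sections through the injection sites.

A larger T2 rise on the left supports edema caused by the formulation beyond that caused by injection alone, and you can report it in those words.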